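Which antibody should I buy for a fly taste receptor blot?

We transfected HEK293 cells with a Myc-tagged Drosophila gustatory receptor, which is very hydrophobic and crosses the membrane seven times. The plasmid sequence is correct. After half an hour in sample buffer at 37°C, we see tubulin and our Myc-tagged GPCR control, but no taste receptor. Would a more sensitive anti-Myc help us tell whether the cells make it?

Best answer: Before buying anything, leave a sample on the bench. Your GPCR may tolerate 37°C while this receptor disappears, most likely by clumping in SDS. That loss is sparsely documented but cheap to test.

Harvest new cells, as warmed lysate may never recover. Treat them with DNase I, then mix 1:1 with room-temperature 2× Laemmli. Give one portion about 45 minutes at room temperature and another the same time at 37°C. Run equal loads with untagged cells prepared both ways, and expose generously. Troubleshoot further only if neither shows a specific band.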